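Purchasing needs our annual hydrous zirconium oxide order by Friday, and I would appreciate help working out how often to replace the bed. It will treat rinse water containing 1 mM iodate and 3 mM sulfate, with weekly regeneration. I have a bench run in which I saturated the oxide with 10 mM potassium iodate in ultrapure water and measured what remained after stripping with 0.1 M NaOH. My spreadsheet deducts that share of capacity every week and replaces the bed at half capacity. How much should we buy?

Your bench feed was ten times as concentrated as the rinse water and had no sulfate. Those conditions leave a resistant residue that largely disappears with feeds like yours, possibly because sulfate competes for the irreversible sites. Deducting it weekly, as a share or per gram, would probably retire good beds early. The bench capacity is also likely several times too high.

Load fresh oxide with actual rinse water until the outlet settles at the inlet concentration. Calculate q = Σ(C₀ − C)ΔV/m from inlet concentration C₀, outlet concentration C, fraction volume ΔV and sorbent mass m, keeping negative terms. Rinse briefly, strip with 0.1 M NaOH until release is negligible, and divide the amount released by the amount bound. Rinse again, pass 0.1 M HCl until inlet and outlet pH match, and repeat several times. Keep the first cycle separate, because its recovery can be lower.

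Size the bed from uptake before breakthrough with rinse water, and base replacement on the capacity trend in later cycles. Order the bed mass times the beds needed annually. A few cycles cannot establish a year's life, so keep the order provisional and track capacity in service.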